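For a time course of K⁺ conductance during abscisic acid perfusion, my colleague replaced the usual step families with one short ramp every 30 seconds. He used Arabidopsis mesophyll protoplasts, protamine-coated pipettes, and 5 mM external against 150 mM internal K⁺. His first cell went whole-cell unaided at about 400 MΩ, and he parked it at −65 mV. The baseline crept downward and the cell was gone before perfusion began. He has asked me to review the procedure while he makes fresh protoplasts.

Hold the next cell at a command of 0 mV, from before contact and through every interval between ramps. In this design the cell spends nearly all its time at the holding voltage, so that setting matters most. Arabidopsis leaf protoplasts that break in ahead of a gigaseal often develop an ever larger inward current when kept negative, and are then lost. A fresh batch could easily go the same way.

At zero, expect the current to shrink and flatten, usually inside ten minutes. Begin the pretreatment baseline only then, or settling could be mistaken for a hormone response. Use small steps to check input resistance and access, since a quiet trace near zero does not prove a good seal. The ramps can stay, because brief negative excursions are tolerated.

Much of the AKT2-like conductance will be active at this hold. Accept that, and turn off automatic leak subtraction, which would remove real current.

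The advice comes from one laboratory and has no established mechanism. Run a few vehicle-only cells to confirm that they remain stable for the whole time course.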